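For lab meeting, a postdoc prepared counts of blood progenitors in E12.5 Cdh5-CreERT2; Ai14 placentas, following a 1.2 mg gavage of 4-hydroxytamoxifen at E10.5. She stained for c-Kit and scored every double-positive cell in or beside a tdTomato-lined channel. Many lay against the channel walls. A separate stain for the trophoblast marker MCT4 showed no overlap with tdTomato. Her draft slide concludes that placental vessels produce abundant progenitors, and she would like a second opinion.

Many of the scored cells could be sinusoidal trophoblast giant cells. They express c-Kit strongly, are labeled by this pulse, and sit along maternal blood spaces. The MCT1-positive syncytial layer beneath them, SynT-I, is labeled as well. A giant cell beside maternal blood can thus look just like a progenitor budding from a red vessel wall. Her control could not reveal this, because MCT4 marks SynT-II, the one trophoblast layer of the barrier that stays unlabeled.

She should repeat the count, giving most attention to how a progenitor is defined.

First, she should establish which channels are fetal. This takes confocal images of tdTomato with MCT1 and MCT4 together, plus Endomucin or CD34 on adjacent sections. The MCT4 band should run between red trophoblast on the maternal side and red endothelium on the fetal side.

Second, she should identify progenitors with the tdTomato channel hidden. Each must have c-Kit, nuclear RUNX and a position inside a fetal vessel. Large-nucleated cells lining maternal spaces do not qualify, however bright their c-Kit.

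Third, she should restore the red channel and calculate the following for each placenta:

Labeled fraction = tdTomato-positive qualifying progenitors ÷ all qualifying progenitors.

Roughly seven in ten is a reasonable expectation. The evidence behind it is slim, and the completeness of trophoblast labeling is unknown, so she should check both across her own litters.

Finally, the slide needs a narrower conclusion. The pulse also labels aortic endothelium, so a red progenitor may have arrived through the circulation. Hoxa13-Cre would be a useful comparison, since it marks allantoic derivatives, including virtually all placental endothelium, yet almost no placental progenitors. Her recount can show how many progenitors are present and what share is labeled, but it cannot show that the placenta produced them.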